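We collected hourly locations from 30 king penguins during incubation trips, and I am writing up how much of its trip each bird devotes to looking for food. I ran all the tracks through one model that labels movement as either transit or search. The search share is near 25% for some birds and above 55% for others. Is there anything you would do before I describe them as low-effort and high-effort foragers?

I would test whether your low scorers just search over larger areas. One search state often captures tight turning while leaving gentler meanders in transit, and this shortchanges birds unequally.

Refit all the penguins together using a hidden Markov model with three states: focused search, broad search and transit. Plot the old and new labels side by side. Adopt the new model if broad search forms coherent stretches and only fast, directed swimming remains as transit. Then check whether your groups still differ in focused plus broad search. Confirming feeding needs accelerometers or video.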